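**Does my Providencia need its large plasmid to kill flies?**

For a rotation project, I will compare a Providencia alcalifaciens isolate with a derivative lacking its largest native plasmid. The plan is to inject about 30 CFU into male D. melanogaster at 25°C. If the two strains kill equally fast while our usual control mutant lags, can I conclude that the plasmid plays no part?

**Best answer**

Not yet. In that model, at least one mutant kills just like wild type at around 30 CFU, but at around 10 CFU it kills later and spares more flies than wild type does. Your control could lag while a defect like that goes unseen.

Compare both strains at about 10 CFU too, injecting on the same day and plating the inocula to confirm equal live counts. A few flies should survive the parent. If none do, lower the dose again before deciding about the plasmid.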